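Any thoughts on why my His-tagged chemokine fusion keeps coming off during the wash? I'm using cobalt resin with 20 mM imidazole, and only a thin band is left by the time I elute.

Your wash is probably too stringent. Cobalt holds His tags more weakly than nickel, and 20 mM imidazole can be enough to elute some fusions. I'd work through these in order:

1. Lower the imidazole. Load with none and wash with 5 mM in 50 mM sodium phosphate and 300 to 500 mM NaCl, then elute with 150 mM. Keep the salt high, since chemokines are usually basic and sticky.
2. Check the finished wash buffer's pH. Aim for 7.5 to 8.0, because binding falls off as you go below 7.
3. Consider the resin. EDTA and DTT damage cobalt resins, so use fresh material if it has lost its pink colour or been heavily reused. Overloading also increases wash losses.
4. Suspect a poorly exposed tag if binding stays weak. Switch to Ni-NTA, which grips harder at some cost in purity. If an E. coli prep escapes nickel too, try mixing some lysate with 0.2% sarkosyl for 15 to 18 hours at room temperature before clarifying. This helps cationic peptide fusions bind but may not suit a chemokine, so check activity after dialysis. Failing that, use a longer linker or ten histidines.

The quickest test is to bind lysate to about 100 µL of fresh resin, wash successively with 0, 5, 10, 20 and 150 mM imidazole, and run every fraction on a gel. Choose the highest concentration that leaves your protein bound.

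If you kept the washes, dilute them fourfold with imidazole-free buffer and rebind. Should the gentler wash leave contaminants, heparin or cation exchange chromatography usually cleans up chemokines well.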